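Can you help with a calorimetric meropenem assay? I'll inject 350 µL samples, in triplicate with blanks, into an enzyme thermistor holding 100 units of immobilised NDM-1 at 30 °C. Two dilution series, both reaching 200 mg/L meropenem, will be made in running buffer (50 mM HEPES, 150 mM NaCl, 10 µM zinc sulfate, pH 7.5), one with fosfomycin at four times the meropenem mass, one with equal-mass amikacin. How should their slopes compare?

Your signal is the heat from opening meropenem's β-lactam ring, including the associated buffer protonation. Neither fosfomycin nor amikacin is an NDM-1 substrate, so neither should add catalytic heat. Because each is diluted along with meropenem, any mixing or adsorption heat could enter the slope and escape a buffer blank. However, the top concentrations are only about 6 mM fosfomycin and 0.3 mM amikacin, in matched, well-buffered saline, so that heat should be small beside the hydrolysis of 0.5 mM meropenem.

Fosfomycin could also bind some of the zinc that NDM-1 needs, since it greatly exceeds the 10 µM supplied. It is a weak ligand, though, and passes briefly through a column continually replenished with zinc. Your largest injection contains about 0.18 µmol of meropenem, against a nominal capacity of 100 µmol per minute, so activity would have to fall substantially before conversion suffered.

Amikacin can react with β-lactams in the vial, but at these concentrations and pH the loss should be negligible in freshly prepared solutions.

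The two slopes should be essentially the same when plotted against meropenem concentration, and both should match meropenem alone. Prepare the mixtures fresh, and use the highest concentration of each companion drug alone among your blanks.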